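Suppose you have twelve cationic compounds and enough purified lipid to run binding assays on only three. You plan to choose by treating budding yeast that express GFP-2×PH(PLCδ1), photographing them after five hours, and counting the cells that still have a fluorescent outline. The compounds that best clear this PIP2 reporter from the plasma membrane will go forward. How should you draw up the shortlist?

Those outlines arise because the probe binds PIP2, and a cell counts as labeled as long as enough probe stays bound. Now, neomycin binds PIP2 too. Yet give YPH499 cells 5 mg/mL for five hours, and the outlines remain. Partly deplete their PIP2, and the same treatment reduces labeling. Your shortlist would have missed neomycin! Whether your twelve behave likewise is an open question, so give them that second test.

Express myristoylated p110α, which turns PIP2 into PIP3, from a galactose promoter, and build a kinase-dead twin. Grow both in raffinose. Add 2% galactose for five hours, along with vehicle, a candidate, or 5 mg/mL neomycin. Count the percentage of outlined cells, using propidium iodide to set the dead ones aside. Always compare with vehicle in the same strain, since the kinase removes some outlines unaided.

Does a drop prove sequestration? No, because depleted cells might just be leakier or more fragile. But it does tell you where to spend your lipid. Shortlist the compounds that reduce labeling in live cells, including those that work only with the active kinase.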